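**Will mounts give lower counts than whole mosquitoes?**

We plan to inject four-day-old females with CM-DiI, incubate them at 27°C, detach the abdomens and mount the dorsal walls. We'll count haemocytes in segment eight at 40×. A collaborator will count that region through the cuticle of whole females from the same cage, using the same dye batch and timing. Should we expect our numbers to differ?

**Best answer**

Unequal labelling would be most people's concern, but you're sharing a dye batch and timing.

Your protocol does cut labelled animals, and wounded tissue can collect dye and conceal cells. For that to affect a count, the cells must lie close to the newly bright tissue. In mosquitoes, broken flight muscle takes up CM-DiI, so haemocytes in the thorax and first abdominal segment need to be counted intact.

Segment eight is at the far end of the abdomen, where the two preparations give similar counts. Expect agreement within ordinary variation between animals. Agree on the segment's boundaries with your collaborator, and go ahead with your dissected mounts.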